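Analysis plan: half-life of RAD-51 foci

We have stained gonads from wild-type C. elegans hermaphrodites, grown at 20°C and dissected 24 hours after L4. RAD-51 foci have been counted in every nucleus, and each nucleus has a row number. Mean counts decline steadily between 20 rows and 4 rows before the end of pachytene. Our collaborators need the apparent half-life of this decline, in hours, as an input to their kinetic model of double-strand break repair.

The whole decline falls within the last 20 rows of pachytene, where nuclei are slowing down. The customary one row per hour is an average from meiotic entry onward. Applied here, it would compress the time axis and make the half-life roughly a third too short. We will therefore build the axis from regional speeds.

1. In each gonad, set row zero at the end of pachytene, where rows narrow to two nuclei. Let r be the number of rows counted back from there.

2. Assign 0.79 rows per hour to mid-pachytene, from r = 20 to 12, and 0.57 to late pachytene, below r = 12. The earlier speed of 1.2 applies to none of our window.

3. Calculate hours since row 20. In mid-pachytene, t = (20 − r) ÷ 0.79. In late pachytene, t = 10.1 + (12 − r) ÷ 0.57. Our 16 rows thus represent about 24 hours.

4. Fit mean counts to N(t) = N₀ exp(−kt), inspect the residuals, and calculate the half-life as ln(2) ÷ k. Conversion must precede fitting, because the slowdown changes the curve's shape as well as its scale. Resample whole gonads for a confidence interval.

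5. Verify the speeds, which rest on small samples from one background. In age-matched worms carrying Dendra2-tagged H2B, photoconvert about three rows with 405 nm light, recover the animals, and image about 10 hours later. Divide the movement of the band's center by elapsed time. Use at least five gonads per region, with biological replicates, and refit with these values.

6. Send the collaborators the half-life together with the speeds used. If calibration is impossible, also supply fits with the total transit a few hours shorter and longer. Note that speeds for the last few pachytene rows are extrapolated, and that any mutant with altered progression will need its own measurement.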